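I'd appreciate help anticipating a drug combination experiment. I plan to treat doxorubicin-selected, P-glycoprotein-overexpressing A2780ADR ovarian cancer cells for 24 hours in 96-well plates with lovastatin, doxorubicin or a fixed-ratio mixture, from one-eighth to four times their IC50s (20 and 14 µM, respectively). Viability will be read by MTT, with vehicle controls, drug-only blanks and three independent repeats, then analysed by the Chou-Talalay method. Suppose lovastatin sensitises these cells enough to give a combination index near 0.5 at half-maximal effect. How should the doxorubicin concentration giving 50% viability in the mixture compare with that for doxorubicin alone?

At half-maximal effect, the combination index is the sum of two fractions: each drug's concentration in the mixture divided by the concentration that gives the same effect alone. Here, that means the lovastatin concentration divided by 20 µM, plus the doxorubicin concentration divided by 14 µM, equals about 0.5.

Your design uses the same multiple of each IC50, giving a fixed lovastatin to doxorubicin ratio of 20:14. The two fractions are therefore equal, and each must be about 0.25. Simple additivity would put each at 0.5, or 10 µM lovastatin with 7 µM doxorubicin, so a twofold reduction in doxorubicin would be expected even without synergy. Your assumed index halves those concentrations again. The resulting point, one-quarter of each IC50, lies within your dilution series.

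One might wonder whether the synergy is peculiar to A2780ADR, since drug selection can change much besides P-glycoprotein. That would matter for a claim about P-glycoprotein-overexpressing cells in general. Your comparison, however, is between treatments in the same line, and both the IC50s and the index refer to those cells, so the behaviour of other lines cannot alter this calculation.

You should expect 50% viability at about 3.5 µM doxorubicin in the mixture, alongside about 5 µM lovastatin, compared with 14 µM for doxorubicin alone. That is a roughly fourfold lower doxorubicin concentration.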